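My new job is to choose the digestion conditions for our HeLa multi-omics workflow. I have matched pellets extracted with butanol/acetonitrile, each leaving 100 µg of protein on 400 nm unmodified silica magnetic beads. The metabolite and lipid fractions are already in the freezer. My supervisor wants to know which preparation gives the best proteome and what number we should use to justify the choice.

I expect heat-stable rapid trypsin at 60 °C to beat a room-temperature night with standard trypsin by something like a quarter in protein identifications. Poor access to unheated aggregates would explain that, but it remains unproven.

I will take each bead pellet up in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide, add 10 µg of rapid trypsin, and mix at 1,000 rpm for 40 minutes at 60 °C. The recovered liquid then gets 50 µL of 2.5% trifluoroacetic acid before desalting.

The number to report is proteins identified, backed by peptide counts, sequence coverage and reproducibility. My instinct would have been missed cleavages, yet those could favor the overnight preparation even as it finds fewer proteins. Neatly cut peptides tell me nothing about material I failed to recover.

Since the basis for this is slim, I will put four pellets through each protocol. Enzyme, dose, buffer and temperature all differ, so my conclusion will concern whole protocols and cannot single out incubation time.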